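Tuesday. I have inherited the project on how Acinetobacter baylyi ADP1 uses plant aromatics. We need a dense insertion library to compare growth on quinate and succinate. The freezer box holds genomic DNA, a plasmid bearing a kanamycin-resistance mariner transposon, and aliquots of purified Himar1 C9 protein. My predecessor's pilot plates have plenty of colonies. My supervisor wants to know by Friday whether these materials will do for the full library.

Is there any reason to avoid C9? There could be if I had to expand cells carrying both its gene and its transposon on a replicating plasmid. Leaky expression might then destroy donors or interrupt essential genes, with losses compounding at each division. If such transformants declined, I would move to E137K under promoter and riboswitch control.

But my C9 is protein in a tube. Transposition happens in vitro, and ADP1 takes up the mutagenised DNA by natural transformation. The cells never receive a transposase gene, so nothing can leak and no donor has to persist. More activity means more insertions per reaction. I'll use what is in the box.

1. I'll incubate genomic DNA, transposon donor and C9 in magnesium-containing buffer under the pilot conditions. Several independent reactions will help diversity, and one without enzyme will reveal background resistance.
2. I'll clean up the DNA and repair the short gaps at the insertion junctions with DNA polymerase and ligase. This matters because DNA enters the cell as a single strand.
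3. I'll add the repaired DNA to competent ADP1, allow recombination and marker expression, and plate on kanamycin. A no-DNA plate will check the selection.
4. I'll map junctions in a dozen colonies to make sure they are chromosomal and distinct.
5. I'll pool the colonies, freeze aliquots and sequence the junctions. Colony counts include siblings, so I'll judge the library by unique sites and add reactions until those level off at adequate read depth.
6. I'll grow replicate aliquots on quinate and succinate for matched numbers of generations, then compare insertion abundance gene by gene.

On Friday I can say that the materials suit the job and that no recloning is needed.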